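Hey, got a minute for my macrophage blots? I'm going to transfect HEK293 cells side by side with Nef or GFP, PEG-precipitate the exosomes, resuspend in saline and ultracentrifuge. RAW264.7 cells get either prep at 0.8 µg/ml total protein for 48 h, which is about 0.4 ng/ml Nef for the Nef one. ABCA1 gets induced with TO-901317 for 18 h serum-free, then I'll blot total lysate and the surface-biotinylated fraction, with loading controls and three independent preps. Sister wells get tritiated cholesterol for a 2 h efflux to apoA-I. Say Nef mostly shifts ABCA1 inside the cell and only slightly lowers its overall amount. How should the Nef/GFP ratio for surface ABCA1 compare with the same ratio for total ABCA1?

Let's write surface ABCA1 as total ABCA1 multiplied by the fraction at the membrane. The surface Nef/GFP ratio is then the total ratio multiplied by the relative change in that fraction. For illustration, if Nef leaves 90% of the protein but halves the share at the surface, we get 0.9 for total and 0.45 for surface.

Could the vesicles themselves, or material carried over from transfection and PEG precipitation, alter ABCA1 and efflux? They could, but both arms get the same protein dose from cells transfected and processed side by side. Shared effects should largely cancel in our ratios. To overturn the comparison, we'd need a difference between preps that selectively raises surface ABCA1 enough to offset Nef, and nothing here suggests that.

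We might also worry about biotin reaching internal ABCA1 in damaged cells, which would pull the surface ratio towards the total one. With cold labelling of intact monolayers and a membrane-impermeant reagent, that should be minor, and would narrow the gap without reversing it.

So we expect the surface Nef/GFP ratio to be clearly lower than the total ratio, with total just under one and surface well below it. Dividing the surface ratio by the total ratio gives us the redistribution, which is 0.5 in our example. Efflux to apoA-I should fall too, though not necessarily in exact proportion.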